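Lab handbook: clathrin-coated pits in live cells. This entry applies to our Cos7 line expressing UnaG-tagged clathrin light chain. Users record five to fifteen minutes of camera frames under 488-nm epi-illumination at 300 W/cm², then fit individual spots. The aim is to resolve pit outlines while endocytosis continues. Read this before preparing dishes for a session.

Spots appear when UnaG binds bilirubin and vanish when light oxidizes it. Aerated medium hastens that loss and permits cell-freezing photodamage.

1. Prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8, because scavenging produces acid.
2. Add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin immediately beforehand. Blinking continues, with about fivefold longer events and more photons.
3. Stop within 15 minutes and restore growth medium. Expect survival exceeding three hours.
4. Check that pits still turn over, because evidence of survival does not establish normal function.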